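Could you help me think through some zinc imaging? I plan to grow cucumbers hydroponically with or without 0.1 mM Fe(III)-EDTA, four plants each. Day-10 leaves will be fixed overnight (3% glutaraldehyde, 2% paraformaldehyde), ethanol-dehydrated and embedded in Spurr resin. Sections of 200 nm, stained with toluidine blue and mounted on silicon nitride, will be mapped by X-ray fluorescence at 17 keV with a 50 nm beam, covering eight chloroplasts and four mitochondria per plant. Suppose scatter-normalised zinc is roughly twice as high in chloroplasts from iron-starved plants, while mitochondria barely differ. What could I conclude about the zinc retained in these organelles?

There is very little zinc in a section this thin, so contamination deserves a quick estimate. At roughly 0.1–1 mM zinc, a chloroplast profile of 10 µm² and 200 nm thickness holds about 100,000 to a million atoms. One 100 nm zinc-rich particle from dust or stain could exceed that. However, it would occupy a handful of your roughly 4,000 pixels per chloroplast and appear as an obvious hot spot. Particles are unlikely to produce organelle-shaped enrichment that follows iron treatment across plants.

Dissolved zinc would be less conspicuous, and some toluidine blue is sold as a zinc chloride double salt, so use a zinc-free grade and compare an unstained neighbouring section. A uniform background would shrink your ratio. To create it, the stain would have to load iron-starved chloroplasts selectively with about as much zinc as control chloroplasts contain, which is unlikely from trace impurities.

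Fixation and dehydration matter more for the scope of the claim. Mobile zinc can cross an organelle in seconds or less, whereas processing takes many hours, so loosely bound zinc may leave or relocate. Your question about retained zinc allows for this. Iron-starved chloroplasts also have fewer thylakoids, but that should not halve the scatter used for normalisation, because resin replaces the missing material and the support contributes too.

You could reasonably conclude that chloroplasts from iron-starved plants retain roughly twice as much zinc per unit of embedded material, with no comparable change detected in mitochondria, provided the pattern holds across the four plants per group. That is consistent with preferential chloroplast zinc accumulation or binding under iron deficiency. It would not establish a doubling of total or free zinc in living chloroplasts, or identify what binds it. Measuring the native total would require cryogenic preparation.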